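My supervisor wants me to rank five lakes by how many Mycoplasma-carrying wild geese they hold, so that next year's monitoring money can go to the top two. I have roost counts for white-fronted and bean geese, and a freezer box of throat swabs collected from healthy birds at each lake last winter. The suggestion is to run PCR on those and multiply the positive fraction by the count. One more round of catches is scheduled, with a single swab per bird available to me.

The multiplication is only as good as the positive fraction, and that box cannot supply it. Geese carry their mycoplasmas mainly around the cloaca and reproductive tract, and they need not be farmed or ill to do so. Throat material might reveal a tenth or fewer of the detectable carriers. Every lake would look nearly clear, and a stray positive or two would decide the funding. I cannot rescue that with a correction factor, because the size of the gap is too uncertain.

So I will use the coming catches for cloacal swabs and hold the ranking until then.

I will ask every team to slide a sterile synthetic swab gently 1–2 cm into the vent and twirl it against the wall, as I need more than faeces. For storage I will follow normal practice, with PCR-compatible medium, cool transport and same-day freezing at −20 °C or colder.

My screen will be a genus-specific 16S rRNA PCR. Each reaction needs an internal amplification control, or a lake with dirtier swabs could drop down the list through inhibition.

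Next I will type the positives, putting the M. anserisalpingitidis assay ahead of those for M. anseris, M. anatis and M. cloacale. Anything left unassigned will have its 16S product sequenced, since discarding it could remove a real carrier of an unnamed species. I will also verify a handful of M. anserisalpingitidis results from part of rpoB.

For each lake and goose species, I will divide cloacal positives by birds tested and multiply by the roost count, then sum across species and show the uncertainty. Any throat results will be listed separately.

The basis for preferring the cloaca is slim and mostly post-mortem. I will ask to double-swab some birds and tally those positive at just one site. My report must also explain that ranking carriage does not measure disease or transmission.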